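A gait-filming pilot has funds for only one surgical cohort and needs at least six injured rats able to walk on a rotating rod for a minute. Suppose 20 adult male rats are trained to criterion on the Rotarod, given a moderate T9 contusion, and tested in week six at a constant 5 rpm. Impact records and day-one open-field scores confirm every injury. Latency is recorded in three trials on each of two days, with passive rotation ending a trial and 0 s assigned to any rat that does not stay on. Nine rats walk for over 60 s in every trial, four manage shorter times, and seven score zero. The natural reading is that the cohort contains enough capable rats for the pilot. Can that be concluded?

The requirement is a count of at least six injured rats that can walk on the rod for a minute. The question is therefore whether anything in the procedure could have placed an incapable or uninjured rat among the nine successes.

A failed contusion would produce a good walker, but impact records and day-one open-field scores confirm every injury. Substantial recovery by week six is also plausible after a moderate T9 contusion, which spares some descending pathways and the lumbar stepping circuits.

The rod itself offers something to grip, so a rat could accumulate time by clinging and riding round. Passive rotation ends the trial, however, and the nine are described as walking. The slow speed and intact forelimbs may let them compensate for weak hindlimbs. That would matter for a claim of normal gait, but the pilot requires only walking that can be filmed. Pretraining and repeated testing probably improve performance too, which is equally harmless because the same trained animals would be filmed.

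Assigning 0 s merges inability with refusal or immediate jumping. This could distort a mean latency or hide some capable rats among the seven zeros, but it cannot add any rat to the successful group. The four shorter performers likewise have no bearing on the threshold.

Chance success is not a credible explanation, since each of the nine passed six trials across two days. Uncertainty in the proportion, nine of 20, would matter when predicting the yield of another cohort, whereas here the qualifying individuals have been directly identified.

On the stated results, the conclusion holds. The cohort contains nine rats able to walk for a minute at 5 rpm in week six, three more than required, and filming can proceed with them.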